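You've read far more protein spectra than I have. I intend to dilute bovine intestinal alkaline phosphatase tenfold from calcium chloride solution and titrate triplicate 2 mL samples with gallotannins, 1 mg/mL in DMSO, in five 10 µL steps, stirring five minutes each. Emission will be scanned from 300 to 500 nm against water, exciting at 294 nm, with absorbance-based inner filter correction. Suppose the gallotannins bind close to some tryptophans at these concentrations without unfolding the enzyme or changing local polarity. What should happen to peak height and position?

I'm asking what changes during the titration besides binding. DMSO reaches about 2.4%, generally too little to unfold a robust enzyme or quench tryptophan appreciably. It also dilutes the protein by 2.4%, which is easily corrected. Neither could mimic substantial quenching.

The gallotannins reach about 24 µg/mL and absorb at 294 nm, giving very roughly 0.5 to 1 absorbance unit per centimetre. That would dim the signal considerably by itself, but your inner filter correction addresses it, with the last points being the least precise.

Water as the blank won't remove any emission from the titrant. Gallotannins fluoresce weakly compared with tryptophan, so I'd expect this to matter mainly on the red side once the protein signal is small. The same additions to enzyme-free solution would let you subtract it.

Galloyl groups bound near tryptophans can quench them, while emission wavelength mainly reflects polarity, which you've held constant. So I expect the corrected peak to fall with each addition, tending towards a nonzero plateau if the sites fill, because distant tryptophans still emit. Its position should stay essentially unchanged, at roughly 330 to 340 nm, although selective quenching could nudge it by a nanometre or two.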